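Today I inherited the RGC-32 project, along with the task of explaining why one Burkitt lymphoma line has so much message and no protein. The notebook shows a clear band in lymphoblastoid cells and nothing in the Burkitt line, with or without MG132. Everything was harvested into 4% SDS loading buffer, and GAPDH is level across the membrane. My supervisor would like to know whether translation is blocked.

Two empty lanes cannot tell me whether MG132 did anything, because both amounts could lie below detection. I also cannot infer RGC-32 recovery from GAPDH. Strong SDS buffer can underreport this protein, so extraction comes first.

I will take duplicate pellets from each line and lyse them in loading buffer with or without 300 mM NaCl. Cell number, volume, sonication and heating will match, and all samples will share a blot. I will quantify complete, unsaturated bands against GAPDH. The salt effect has only qualitative support, so I need to repeat the comparison and check any new band by knockdown.

A genuine band would rule out a complete block. If salt helps but the level remains low, I will redo MG132 and add a cycloheximide chase, harvesting everything in salted buffer before the cells start dying. MYC will show whether the drugs worked. A stable protein that does not accumulate would favor reduced translation, though indirectly. If salt does nothing, I can report only that neither buffer gave detectable protein.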